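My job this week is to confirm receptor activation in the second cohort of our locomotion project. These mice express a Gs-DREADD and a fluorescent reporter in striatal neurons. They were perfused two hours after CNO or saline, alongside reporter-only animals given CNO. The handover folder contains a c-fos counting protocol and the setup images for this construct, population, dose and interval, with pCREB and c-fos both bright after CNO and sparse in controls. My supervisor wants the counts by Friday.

Seeing Gs and c-fos together makes me pause. In arcuate AgRP neurons, a Gs-DREADD can phosphorylate CREB and alter feeding for days while c-fos stays near baseline. CREB activation alone therefore gives me no assurance of c-fos induction, and in those cells I would validate on pCREB.

But I am working in the striatum, and Gs can induce c-fos in other cell types. The way to decide for any new population is to try both markers. The setup images show that this has already been done under my exact conditions, and that c-fos responds. I have no reason to change the endpoint.

I will follow the existing protocol. I will choose comparable striatal fields, fix the intensity threshold before unblinding, and score the percentage of reporter-labelled neurons containing c-fos in each animal. Receptor-expressing mice given CNO will be compared with each control group, using animals as the replicates. If we later change the construct or target cells, I will pilot both stains again. For Friday, the usual counts are enough.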